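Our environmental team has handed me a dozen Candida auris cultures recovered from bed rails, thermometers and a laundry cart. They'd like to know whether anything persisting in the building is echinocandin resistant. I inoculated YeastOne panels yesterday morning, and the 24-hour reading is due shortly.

Most people would look for the first blue well and call a solidly pink caspofungin row resistant. I can't trust that, since inhibited wild-type cells may still metabolize enough to change the dye. If I get such a row, I'll look underneath and take the lowest concentration with roughly half the control's growth, regardless of color. Then I'll read anidulafungin and micafungin by color, suspecting an FKS1 mutation if either tops 0.25 mg/L. Support for these rules is thin, so I'll include sequenced controls and confirm anything suspicious.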